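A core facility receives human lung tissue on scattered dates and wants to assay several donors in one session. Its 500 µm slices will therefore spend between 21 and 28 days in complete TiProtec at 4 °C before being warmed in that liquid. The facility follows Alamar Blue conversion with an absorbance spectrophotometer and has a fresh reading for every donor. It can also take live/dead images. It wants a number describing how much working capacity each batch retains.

Start with what generates the signal. After correction for overlap between the dye's two forms, absorbance in the linear range is approximately

S = B + kNat,

where B is the blank, k an assay constant, N the number of intact cells, a their average activity, and t the incubation time.

Holding punch size, volume and time constant cancels k and t, so

retained activity (%) = 100 × (S_stored − B) / (S_fresh − B) = 100 × (N_stored / N_fresh) × (a_stored / a_fresh).

Live/dead images inform only the cell-number ratio. They cannot detect intact cells working more slowly.

That matters because TiProtec's iron chelators, deferoxamine and LK 614, can depress lung slice metabolism without altering staining. Expect little penalty at two weeks, but roughly twofold at three and fivefold at four. In this staggered design, that penalty could masquerade as donor variation.

The facility should therefore omit both chelators. Because the evidence is narrow, it should also calculate the ratio for both formulations within donors, at its actual storage times, after three hours of rewarming at 37 °C.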